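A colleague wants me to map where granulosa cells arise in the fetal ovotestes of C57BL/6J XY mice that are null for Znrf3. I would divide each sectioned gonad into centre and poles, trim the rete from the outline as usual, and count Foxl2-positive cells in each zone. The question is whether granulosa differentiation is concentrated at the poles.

Trimming the rete feels as though it should leave a clean count, but I can't rely on it. Supporting-like cells normally sit there, yet in this genotype they are greatly expanded and carry more Foxl2. Pax8 RNA, which they express, also rises at the poles, although other cells could be its source. My map could therefore exaggerate granulosa differentiation exactly where we are looking for it.

What I need is a cell-by-cell look. I'll probe a handful of mutant gonads and matched controls for Foxl2, Pax8 and Sox9 by RNAscope. In each zone, I'll record how many candidate granulosa cells also show Pax8. The barely positive ones matter most, as Foxl2-rich supporting-like cells have little Pax8, so I must verify that such signal beats negative-control background.

Pax8 won't draw a clean line between the two types, which makes any map I produce a marker-defined one. Should the polar pattern hold with those cells set aside, I'll use the plain Foxl2 counts. Should it depend on them, I'll try the co-stain on all the specimens and map Foxl2 cells with and without Pax8 separately.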